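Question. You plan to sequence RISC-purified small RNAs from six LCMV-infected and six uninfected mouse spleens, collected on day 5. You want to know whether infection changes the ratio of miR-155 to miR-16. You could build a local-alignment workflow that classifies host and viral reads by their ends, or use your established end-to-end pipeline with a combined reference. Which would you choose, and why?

Model answer. These libraries mix RNAs of similar length, which inflates a count if length is what identifies its members. Two nearly equal fragments of the protein gasdermin D similarly overstate its activation when measured as one band. In LCMV infection, terminal RNAs with a non-templated 5′ G survive RISC purification and stray from 20 nt into the siRNA window, despite appearing largely Dicer-independent. Counting viral siRNAs would require soft-clipping to distinguish them from other terminal reads.

Here, though, both quantities are host miRNAs identified by sequence. The viral fragments will probably be present, but they match neither miRNA, and any effect on library size cancels in the ratio. I would use the established pipeline, calculate the ratio for each mouse, and compare the groups.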